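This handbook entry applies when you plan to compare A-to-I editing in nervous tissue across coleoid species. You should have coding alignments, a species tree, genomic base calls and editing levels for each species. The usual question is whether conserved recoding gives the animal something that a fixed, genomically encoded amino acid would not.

Shared sites arise when descendants inherit an editable A, and they disappear wherever G replaces it.

1. Retain ancestry-restoring edits, because formerly tolerated G needn't be preferred.
2. Compare recoding and synonymous sites' G substitutions under different species sets and ancestral editing calls, because labs' results conflict.
3. Bound the G-preferring sites, supposing editability is useless: strong recoding count minus strong synonymous count times the weak sites' nonsynonymous-to-synonymous ratio.
4. Predict substitutions from near and far backgrounds, because a shortfall favours useful editability, with local constraint the runner-up.
5. Report collective support only when the shortfall survives every variation.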